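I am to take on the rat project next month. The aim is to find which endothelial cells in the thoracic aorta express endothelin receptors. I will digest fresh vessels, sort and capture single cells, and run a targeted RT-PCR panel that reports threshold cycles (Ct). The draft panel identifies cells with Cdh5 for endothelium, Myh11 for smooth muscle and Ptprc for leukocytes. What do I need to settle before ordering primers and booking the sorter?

My default would be to drop every Myh11-positive cell. In fresh mouse aortic endothelium, though, this assay finds low Myh11 across the population, and that default wipes it out. It isn't established that rat behaves likewise, but if it does I would lose the very cells I am after. I need to look before filtering.

Above all, then, the booking must cover smooth muscle cells from the same digest. I will order intron-spanning primers so that genomic DNA isn't amplified, and add Gapdh, Hprt, the endothelial genes Gpr116 and Eltd1, and several more muscle genes. Lgr6 and Mrgprf suit healthy mouse aorta, but I will rely on them only if my rat muscle cells express them.

My first pass will keep visually verified single cells with both Gapdh and Hprt, and remove those with Ptprc or other unrelated markers. Next comes a plot of Myh11 Ct, with Cdh5-positive cells beside the muscle cells. A later Ct means less RNA.

If most candidates have no Myh11, my default stands. Any that overlap the muscle get flagged as ambiguous. If most have a faint signal well clear of the muscle, I will try selecting by level. Faint Myh11 alone wouldn't show that I had caught two cells or found cells changing lineage, and selecting by level wouldn't wash out any RNA acquired during digestion.

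I have no validated threshold to borrow, so my first attempt will be (candidate median Ct + muscle median Ct) / 2, as long as that sits in an obvious gap. Cdh5-positive cells stay if Myh11 is undetected or comes up later than this value. Cells strong for both lineages go. I will redo the receptor analysis with the threshold one or two cycles higher and lower, and report whatever changes as threshold-dependent.

Identity is the last hurdle. Unless the retained population expresses Gpr116 and Eltd1 with my chosen muscle genes low or absent, I will shelve it as ambiguous. If it meets both conditions, I will profile its receptors as endothelium.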